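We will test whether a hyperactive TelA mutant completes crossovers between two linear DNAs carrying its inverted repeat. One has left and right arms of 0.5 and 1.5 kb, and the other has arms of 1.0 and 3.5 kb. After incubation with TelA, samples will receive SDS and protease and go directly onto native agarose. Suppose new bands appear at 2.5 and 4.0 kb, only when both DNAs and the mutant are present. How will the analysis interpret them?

The bands will be assigned by ordinary addition of arm lengths. Joining the first substrate's left arm to the second's right arm gives 0.5 + 3.5 = 4.0 kb. The reciprocal product is 1.0 + 1.5 = 2.5 kb. Both are distinct from the parents at 2.0 and 4.5 kb.

A different reading can be needed when junctions made by such mutants are probed with T7 endonuclease I, which can cut them mainly into single arms and erase the evidence of which arms were joined. These samples receive only detergent and protease before electrophoresis. No nuclease digest intervenes, so the gel displays what the TelA reaction itself produced, and nuclease controls or dose series would add nothing.

We will size the bands against a linear ladder and compare them with the lanes lacking protein or either substrate. Yield will be the signal in the two new bands divided by total lane signal. Bands at 2.5 and 4.0 kb that require all three components will be reported as reciprocal crossover products.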